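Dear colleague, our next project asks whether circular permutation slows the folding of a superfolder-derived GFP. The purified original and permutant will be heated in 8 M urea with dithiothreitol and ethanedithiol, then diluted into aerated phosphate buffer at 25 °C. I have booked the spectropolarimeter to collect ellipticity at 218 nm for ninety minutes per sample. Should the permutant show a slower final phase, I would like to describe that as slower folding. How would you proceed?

You can describe it that way, because of the signal you have chosen.

People who follow this GFP by its emission have an extra job. Following heating in urea and thiols, between a tenth and a fifth of its returning fluorescence belongs to a late phase whose rate equals that of chromophore maturation. They need a sample reduced with dithionite, which reveals how quickly the chromophore oxidises, before they can interpret their last exponential.

Far-ultraviolet circular dichroism at 218 nm follows the backbone as it forms β-sheet. A folded barrel contributes that signal even while its chromophore is dark, so the extra sample has no role in your experiment.

Here is my plan:

1. Record a blank containing the same residual urea and thiols, and a native baseline for each construct.
2. Collect replicate refolding traces at matched protein concentrations.
3. Fit θ(t) = θ∞ + Σ Aᵢ exp(−kᵢt), where θ∞ is the final ellipticity, using as few amplitudes Aᵢ and rates kᵢ as the data require.
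4. Compare the two constructs, treating every rate, including the slowest, as a folding rate.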